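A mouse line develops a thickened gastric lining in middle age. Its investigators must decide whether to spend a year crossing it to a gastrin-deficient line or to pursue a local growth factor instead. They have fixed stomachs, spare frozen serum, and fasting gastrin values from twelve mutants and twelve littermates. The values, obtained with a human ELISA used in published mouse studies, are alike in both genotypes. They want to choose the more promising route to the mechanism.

Gastrin values are produced by comparing antibody binding in serum with binding to standards, here made of human hormone. If mouse gastrin is poorly recognised, too scarce to detect or swamped by background, different animals will read alike. Even a published kit can miss established mouse hypergastrinaemia, so dropping the cross now could mean discarding the true mechanism. This failure is documented only briefly, for one kit, and its cause is unknown. A direct test shows whether it applies.

First, and above all, obtain serum from about four mice known to have high gastrin and four matched normal animals. Acid-deficient mutants are suitable, as are mice under sustained, strong proton pump inhibition with verified acid suppression. Match ages and fasting, chill blood immediately, separate it cold and store serum at −80 °C, keeping unthawed aliquots.

Second, assay these sera in duplicate. One plate holds 48 study wells, 16 control wells, 16 for standards and blanks, and 16 for spikes and dilutions. Dilute high serum into the normal range to see whether twofold steps remain visible there. Technical checks cannot replace the control animals, because human spikes test human hormone and cross-reacting material can dilute linearly.

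Third, judge the controls by exp(mean ln high − mean ln normal), with a log-scale Welch interval. If the expected elevation is absent or much reduced, set the study values aside and remeasure with a mouse-validated radioimmunoassay. If it is clearly present, compare the genotypes by the same calculation.

Fourth, count parietal cells per gland at matched sites in the fixed stomachs. Apparently normal gastrin alongside parietal cell loss warrants another assay.

Only then choose the project. Raised gastrin justifies the cross, which tests whether the thickening depends on it. A narrow interval around one, from an assay that passed and at the ages when thickening develops, argues against gastrin excess and favours the local factor. An unverified null supports neither choice.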